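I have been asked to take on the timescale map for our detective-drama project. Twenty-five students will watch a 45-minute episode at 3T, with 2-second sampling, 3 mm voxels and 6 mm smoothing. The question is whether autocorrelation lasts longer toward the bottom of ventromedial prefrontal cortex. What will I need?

Plot decay time against temporal signal-to-noise ratio (tSNR) first, student by student. I'll calculate it as mean before denoising over temporal standard deviation. In this kind of scan, low-tSNR voxels tend to have longer autocorrelation, so I can't argue that dropout makes a slow estimate conservative. Results aren't uniform across labs, hence my own plot. If it consistently slopes down, I'll regress out tSNR and show both maps. That won't settle artifact versus slow cortex, and might subtract real biology. I'll claim the gradient only if it appears in both.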